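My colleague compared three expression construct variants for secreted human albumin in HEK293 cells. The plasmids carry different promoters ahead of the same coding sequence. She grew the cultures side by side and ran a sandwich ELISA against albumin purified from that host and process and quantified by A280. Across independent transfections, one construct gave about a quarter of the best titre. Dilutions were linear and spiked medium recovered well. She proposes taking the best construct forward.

Her conclusion is sound. A fourfold gap on a shared ELISA curve deserves suspicion when the samples contain different forms of a protein. Changes in sequence or glycosylation can affect how well the captured molecule is detected, even if each antibody binds every form well alone. Each form then needs checking against an independently quantified preparation of itself.

Here the constructs differ only in their promoters. They encode the same albumin, made in the same cells under the same conditions, and the standard is that protein too. Her calibration is therefore already matched to every sample. Purifying albumin separately from each culture would simply give her three more tubes of the same standard.

The ordinary assay concerns are also covered. Linear dilution and good spike recovery argue against interference from the medium, while independent transfections show that the ranking is repeatable. She should report the dilution-corrected titres from the single curve, with their variation between transfections, and proceed with the highest-producing construct.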